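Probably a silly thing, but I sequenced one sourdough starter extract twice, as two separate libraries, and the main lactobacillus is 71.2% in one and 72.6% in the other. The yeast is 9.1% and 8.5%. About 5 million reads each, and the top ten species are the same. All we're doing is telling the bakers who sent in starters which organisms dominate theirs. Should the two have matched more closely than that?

No, that is good agreement for two separately prepared libraries. The lactobacillus differs by 1.4 percentage points and the yeast by 0.6, and with the same top ten species, either library tells the baker the same thing.

With 5 million reads, random sampling alone would give differences of only a few hundredths of a point, which may be why you expected a closer match. Library preparation adds its own variation through small differences in fragmentation, size selection and amplification, and shifts of a point or two in an abundant organism are ordinary. Deeper sequencing wouldn't remove them.

Pool the reads or average the two results for this starter, and carry on with one library each for the others. I'd report the names with rounded figures, such as "about 70% of the microbial DNA came from this lactobacillus and about 10% from this yeast", and avoid ranking species that are nearly tied.

Do say that these are shares of DNA, since yeast genomes are several times larger than those of lactobacilli and so contribute more reads per cell. It also helps to give both old and new names, because many lactobacilli were renamed in 2020. A baker who knows Lactobacillus sanfranciscensis may not recognise it as Fructilactobacillus sanfranciscensis.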